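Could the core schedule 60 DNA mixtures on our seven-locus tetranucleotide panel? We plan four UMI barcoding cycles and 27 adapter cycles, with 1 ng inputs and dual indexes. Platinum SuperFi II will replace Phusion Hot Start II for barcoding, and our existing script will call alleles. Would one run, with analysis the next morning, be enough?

Please allow for a small run beforehand. You would be carrying cutoffs across a change in the first copying step. Tools with matching specifications can differ in errors those specifications don't describe, and early errors can survive correction because their descendants agree.

Here the error is stutter, and your script could report the excess as minor contributors one repeat shorter than the major.

Both enzymes proofread and have DNA-binding domains, yet you should provisionally expect SuperFi II to double stutter, for unknown reasons. The barcoding enzyme can outweigh the adapter enzyme even before consensus, which preserves the relative gap. Use the first booking to barcode known single-source DNAs with each enzyme, holding the adapter enzyme constant. Measure stutter per locus before and after consensus, then either keep Phusion or reset the script's thresholds before submitting the mixtures.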